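A plant biologist would naturally take the dose pipetted onto a root to be the dose it receives. Yet a Medicago root's enzymes cut up long chitin fragments within minutes, making its cells seem less sensitive than they are. Any material that continues reacting after preparation can be quite different by the time it is tested.

Users should bear this in mind when booking.

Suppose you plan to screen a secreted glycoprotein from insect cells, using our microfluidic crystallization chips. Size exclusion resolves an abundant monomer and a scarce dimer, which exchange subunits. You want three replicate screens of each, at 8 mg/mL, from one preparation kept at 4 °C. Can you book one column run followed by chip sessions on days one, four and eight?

Your isolated species corresponds to the intact chitin, and storage to its time on the root. Later chips may receive increasingly mixed samples, so a loss of hits with age would pass for poor reproducibility. We can't predict your protein's rate. Rerunning each pool after one and three days should reveal it.

Unlike chitin cleavage, this change can be useful. A scarce dimer can become the main species after a few cold days, but may crystallize only when newly separated, although the evidence is limited. Hold up to half your preparation at several mg/mL, and book daily analytical runs for at least three days. Once the ratio levels off, fractionate it and load all three replicates of both species immediately.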